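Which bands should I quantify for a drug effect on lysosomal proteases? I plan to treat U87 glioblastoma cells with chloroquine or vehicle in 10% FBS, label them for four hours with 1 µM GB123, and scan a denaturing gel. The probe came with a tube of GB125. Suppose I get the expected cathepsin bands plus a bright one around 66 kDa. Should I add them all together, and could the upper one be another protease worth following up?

Leave the upper band out. In serum-grown glioblastoma cells, GB123 gives a strong band there, and so does your GB125, which has a nonreactive amide instead of the warhead. The protein appears to be serum albumin. Its labeling survives SDS-PAGE without needing the warhead, so it is not evidence of another protease, and adding it in would inflate your activity values.

Label both vehicle and drug cultures with each probe, and run the lysates side by side. Don't score anything that is strong with both. A 66 kDa band in the GB125 lane is expected and does not, on its own, mean you contaminated the control.

Next, find cathepsins B and L much further down the gel. Confirm them with a culture given a cathepsin inhibitor before GB123, which removes those bands. Quantify each separately at equal loading.

Quenched GB119 gives only a weak upper band, but it mostly reports cathepsin L, so you could miss a drug effect on B. Stay with GB123 and report chloroquine relative to vehicle for each enzyme.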